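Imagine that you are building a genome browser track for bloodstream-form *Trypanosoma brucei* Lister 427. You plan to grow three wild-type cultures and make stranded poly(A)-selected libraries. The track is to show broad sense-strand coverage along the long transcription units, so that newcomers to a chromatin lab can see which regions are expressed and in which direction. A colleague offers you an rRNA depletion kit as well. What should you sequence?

Now, there is a time to accept that kit. When you compare antisense RNA between mutants of these bloodstream cells, the preparation decides what you see. Remove the modified DNA base J, and peaks appear near termination sites only with poly(A) selection. Remove the histone variant H4v, and antisense almost doubles across whole units only with depletion. For that kind of comparison you make both libraries and take mutant over wild type within each.

But look at what our track will display. The cells are wild type, the strand is sense, and the scale is broad. For that measurement, in this very strain and life stage, the two preparations agree. Three more libraries would buy you the same picture again.

So do the ordinary thing. Map the reads, keep the strands apart, and count in windows, say 5 kb wide and moving 1 kb at a time. Express the counts per million mapped reads, average your three cultures, and draw sense coverage above the unit boundaries. Thank your colleague, and sequence the three poly(A) libraries you planned.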